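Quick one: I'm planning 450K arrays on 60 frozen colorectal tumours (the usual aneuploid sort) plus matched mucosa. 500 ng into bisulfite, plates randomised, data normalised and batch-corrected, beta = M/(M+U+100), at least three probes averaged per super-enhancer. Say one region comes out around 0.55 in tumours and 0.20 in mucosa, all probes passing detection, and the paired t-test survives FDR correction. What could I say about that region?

Let's start with aneuploidy. Extra copies raise both M and U, so copy number largely cancels in beta. The offset of 100 matters only when signals are weak: with a typical total of several thousand, we lose a few percent of the value. Gains can reweight alleles or the tumour's share of the DNA, but that won't plausibly manufacture a 0.35 shift across 60 pairs.

Next we follow the chemistry. Freezing preserves methylation, and 500 ng is adequate despite bisulfite fragmentation. Incomplete conversion would inflate beta, but we would need over 40% of otherwise unmethylated cytosines to escape, selectively in tumours. Randomised plates and the conversion controls make that very unlikely. Bisulfite also counts hydroxymethylcytosine as methylated, but that mark generally falls in colorectal tumours, so it is a poor explanation for a gain.

Lastly, we are measuring mixtures of cells. Stromal and immune content can shift beta, but a change this large would need a drastic difference in composition, and normal cells in a tumour usually dilute its signal.

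So we can say that the region is hypermethylated in tumours relative to matched mucosa, by about 0.35 beta on average at the CpGs probed. Claiming that the super-enhancer is silenced would need expression or chromatin data.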